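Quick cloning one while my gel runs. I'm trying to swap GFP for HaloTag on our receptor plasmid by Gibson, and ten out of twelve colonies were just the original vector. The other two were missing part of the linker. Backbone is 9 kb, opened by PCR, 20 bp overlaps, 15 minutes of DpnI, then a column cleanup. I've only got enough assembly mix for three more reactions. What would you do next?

Your background is almost certainly surviving template, so fix that before spending more mix.

- Repeat the backbone PCR with 0.5 to 1 ng of plasmid per 50 µl, digest with fresh DpnI for 1 to 2 hours at 37°C, and clean up. Gel purify if today's gel shows extra bands.
- Check the linker in your primers. If both deletions are identical, suspect the design or mispairing between Gly/Ser repeats. Different deletions suggest faulty oligos or repeats pairing in several positions. Use 30 bp overlaps in unique sequence, and vary the codons in any repeats.
- Transform the cleaned backbone alone, using the amount an assembly would deliver. This costs no mix and should give almost no colonies.

Once that plate is clean, assemble 100 ng of backbone with about 25 ng of HaloTag insert for an hour at 50°C. Half-volume reactions with half the DNA will turn your three tries into six. Screen by colony PCR with one primer inside HaloTag, then get whole-plasmid sequencing on two or three positives, since the backbone has been through PCR too.

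If background persists, cut the template with an enzyme unique to GFP before amplifying. If the linker keeps dropping out, order the recoded linker and HaloTag as one synthetic fragment, with the linker well inside the ends.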